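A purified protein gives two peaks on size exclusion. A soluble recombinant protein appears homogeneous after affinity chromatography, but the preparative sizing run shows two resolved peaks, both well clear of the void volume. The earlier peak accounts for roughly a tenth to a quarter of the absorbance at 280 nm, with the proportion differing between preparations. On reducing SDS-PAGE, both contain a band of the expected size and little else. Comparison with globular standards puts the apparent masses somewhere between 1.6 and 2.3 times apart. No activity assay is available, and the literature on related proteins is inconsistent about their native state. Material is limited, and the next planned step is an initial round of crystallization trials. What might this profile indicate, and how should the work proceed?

This most likely represents a monomer and a dimer, although an extended or partly unfolded monomer can also elute early. The varying ratio may reflect slow equilibration. Keep the peaks separate even if they interconvert, because only one may crystallize, and only while fresh.

- Run both on nonreducing SDS-PAGE. A dimer band that disappears on reduction indicates a disulfide, which 1 mM TCEP should suppress.
- Reinject a little of each, immediately and after several days. Reappearance of both peaks shows interconversion, while single peaks indicate stable species.
- Use SEC-MALS, if available, to distinguish mass from shape.
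- Hold a third of the unfractionated protein at several mg/mL at 4 °C, checking by sizing daily for at least three days. The dimer may grow enough for full screens. Fractionate when it levels off, or sooner if aggregates appear.

Give both peaks the same screens at around 10 mg/mL in nanolitre drops, straight off the column, and flash-freeze the rest. If they interconvert, you can also vary salt and pH to favour one form.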